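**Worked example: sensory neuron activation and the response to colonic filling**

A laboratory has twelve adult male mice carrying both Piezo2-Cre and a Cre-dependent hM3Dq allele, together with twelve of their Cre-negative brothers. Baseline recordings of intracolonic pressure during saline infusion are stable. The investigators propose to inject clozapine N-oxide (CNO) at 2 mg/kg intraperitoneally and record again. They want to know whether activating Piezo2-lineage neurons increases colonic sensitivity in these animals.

A hasty review would reject this design as dangerous and send the investigators away for surgery and a two-month wait that they do not need. The danger belongs to females of this cross. In them, ordinary CNO doses are lethal, and much lower or intrathecal doses still cause labored breathing, so the receptor must be confined to colonic afferents from the start. Every animal here is male. Males tolerate 1–3 mg/kg intraperitoneally, and the experiment can proceed as proposed.

1. Confirm each genotype, and code the animals so that the person recording does not know it.
2. Record a fresh baseline on the test day. Keep catheter position, infusion rate and saline temperature constant across recordings.
3. Weigh each mouse and inject 2 mg/kg CNO intraperitoneally. With a 0.2 mg/mL solution, give 10 µL per gram, or 250 µL for a 25 g mouse.
4. Treat the Cre-negative brothers identically. They reveal any effect of handling, repeated infusion or CNO itself.
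5. Observe the animals as after any drug injection, and record again within one to two hours, using the same delay for all.
6. Calculate each animal's change as its mean pressure amplitude after CNO minus its mean baseline amplitude.
7. Compare these changes between genotypes, treating the mouse as the experimental unit, and report the difference with a confidence interval.
8. Verify receptor expression in the dorsal root ganglia at the end.

A larger rise in the double transgenics indicates that activating the Piezo2 lineage sensitizes the colon in males. Because expression is widespread, it does not identify which Piezo2-expressing cells are responsible. The dose and timing rest on limited work from one laboratory, so check the time course in the first few animals. Report the conclusion, and the tolerability of the dose, as applying to males.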